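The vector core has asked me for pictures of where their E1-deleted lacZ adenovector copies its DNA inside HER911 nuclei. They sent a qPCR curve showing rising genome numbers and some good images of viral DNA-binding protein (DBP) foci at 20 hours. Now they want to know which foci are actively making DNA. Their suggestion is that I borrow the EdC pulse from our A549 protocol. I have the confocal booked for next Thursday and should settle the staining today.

That protocol will not transfer. In HER911, as in HEK293, EdC leaves replicating viral DNA near background, so I could mistake active foci for idle ones. I will pulse with 50 µM 5-vinyl-2′-deoxyuridine at 16–20 hours instead. After fixing, permeabilizing, and staining DBP in far red, I will apply fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. Its intercalation accelerates the reaction, whereas a standard tetrazine would probably show nothing. Real signal must overlap DBP and exceed that of infected cells given the probe alone.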